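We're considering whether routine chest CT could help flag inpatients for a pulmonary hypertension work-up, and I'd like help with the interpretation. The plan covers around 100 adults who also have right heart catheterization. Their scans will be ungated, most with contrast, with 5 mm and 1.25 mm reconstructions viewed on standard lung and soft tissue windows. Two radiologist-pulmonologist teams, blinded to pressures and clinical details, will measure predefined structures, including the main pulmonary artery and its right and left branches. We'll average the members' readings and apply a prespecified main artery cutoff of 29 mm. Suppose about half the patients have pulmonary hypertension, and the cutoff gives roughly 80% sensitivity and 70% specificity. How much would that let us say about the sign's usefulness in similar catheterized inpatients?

A fixed 29 mm cutoff lies close to many patients' actual diameters, so a reader's choice of slice or vessel edge can move a borderline case across it. For that to undermine your result, disagreement would need to be comparable to the separation between the groups, or be influenced by knowing the pressures. The main pulmonary artery is a large, well-defined structure, and readers typically differ by roughly 1 to 2 mm, against a likely group difference of around 5 mm or more. Your readers are blinded, the structures are predefined, and averaging reduces the random error further. Whatever variation remains, including motion on ungated scans, is already reflected in the sensitivity and specificity you observe. It doesn't change the interpretation.

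With 50 affected and 50 unaffected patients, you would have about 40 true positives, 10 false negatives, 15 false positives and 35 true negatives. That gives a positive predictive value of about 73% and a negative predictive value of about 78%, with likelihood ratios of roughly 2.7 for a positive result and 0.29 for a negative one. In practical terms, an enlarged artery raises the probability of pulmonary hypertension from 50% to about 73%, while a smaller one lowers it to about 22%.

At this sample size, the 95% confidence intervals would be roughly 67 to 89% for sensitivity and 56 to 81% for specificity, so performance would be clearly better than chance. Because the cutoff was prespecified, those estimates also avoid the optimism of choosing the best threshold afterwards.

You could reasonably conclude that the sign is a moderately useful flag in similar catheterized inpatients. An artery above the cutoff supports echocardiography and further assessment, though it doesn't establish the diagnosis. Since one affected patient in five is missed, a smaller artery shouldn't stop a work-up that is clinically indicated.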